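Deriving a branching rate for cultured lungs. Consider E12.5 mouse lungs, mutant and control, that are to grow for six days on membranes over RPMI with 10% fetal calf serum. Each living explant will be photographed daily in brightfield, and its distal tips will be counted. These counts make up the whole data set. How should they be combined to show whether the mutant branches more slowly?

The usual approach compares mutants directly with cultured controls, and its flaw appears when cell identity depends on WT1, ALDH1A2 or KDR staining. After about a week, those patterns look abnormal even in controls, though by eye only. Brightfield counts involve no antibodies, so that problem cannot arise here.

Each split of one tip into two adds one tip, as does each side bud. Net branching therefore equals final tips minus starting tips, and the average rate is that difference divided by six days. Count blind, calculate one rate per embryo, and compare the genotypes directly.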